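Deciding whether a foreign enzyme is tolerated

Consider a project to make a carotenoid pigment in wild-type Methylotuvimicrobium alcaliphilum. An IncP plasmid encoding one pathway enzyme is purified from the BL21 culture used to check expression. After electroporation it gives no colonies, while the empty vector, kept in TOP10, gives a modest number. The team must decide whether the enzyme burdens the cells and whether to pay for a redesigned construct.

Most people would first weaken the promoter, reading the empty plate as a sign that the enzyme is harmful. However, the two plasmids also differ in their methylation. TOP10 has both Dam and Dcm, whereas BL21 naturally lacks Dcm. In this recipient, DNA made without Dcm can fail to transform even when its cargo is harmless.

Postpone the redesign and propagate the construct in TOP10. Purify it alongside the empty vector, then pulse equal amounts into one batch of cells, including a no-DNA control. Calculate colonies / (micrograms of DNA × fraction plated) over about three runs, and check transformants by PCR.

If the construct now establishes, proceed to measuring growth and pigment. If only the empty vector works, there are grounds to investigate the construct or its preparation. If both perform poorly, the native plasmid may be competing with them, an obstacle that conjugation would not remove. A cured recipient is then worth testing.

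The methylation evidence is slim, and the warning about BL21 rests on its genotype. Running the original preparation in parallel checks it directly.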